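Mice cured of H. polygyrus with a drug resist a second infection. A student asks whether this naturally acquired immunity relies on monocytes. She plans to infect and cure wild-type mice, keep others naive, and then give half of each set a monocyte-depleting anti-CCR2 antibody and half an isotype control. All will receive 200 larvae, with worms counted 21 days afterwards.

Question 1. What is the conventional analysis, and why might it fail?

Answer. One would test the interaction between previous infection and depletion, which requires four surviving groups. Without CCR2, non-immune mice can die with gut bleeding during larval emergence on days 7–9, whereas vaccinated ones survive and clear. Her naive depleted group could similarly disappear.

Question 2. How should she prepare?

Answer. The evidence is slight and may not extend to antibody depletion, so she should pilot naive, immune and uninfected depleted mice. She needs predefined humane endpoints, close observation on days 6–10 and post-mortem checks for haemorrhage. If deaths appear, matched samples on days 5–6 will preserve information on establishment and recruitment, although they cannot show expulsion.

Question 3. Which result answers her question if that group is lost?

Answer. She should estimate the burden difference between immune depleted and immune isotype-treated mice, with a confidence interval, after verifying intestinal depletion. Naive isotype-treated mice validate the challenge. Survival belongs beside each count, with absent groups marked unavailable and sparse survivors treated as possibly unrepresentative.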